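Does the amount of a receptor on a cell tell you how much has been shed? A drug that prevents shedding of CD16a preserves it on natural killer cells in blood, yet cells inside tumours can display less. Synthesis and internalisation probably change there too. When several processes set a level, it cannot be read as any one of them.

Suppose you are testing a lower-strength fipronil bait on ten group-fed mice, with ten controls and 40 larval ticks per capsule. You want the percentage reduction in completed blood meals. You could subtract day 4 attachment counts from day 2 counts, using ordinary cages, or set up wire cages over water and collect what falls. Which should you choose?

The first option infers release from what stays on a surface, although other processes also set that number. The skin is the cell membrane, larvae are receptors, and dropping off is shedding. Late or previously overlooked larvae replenish the count, and dead ones remain in it. Whereas the receptor makes a working drug look ineffective, attachment subtraction overstates efficacy and could get an inadequate bait accepted. Choose collection.

1. Give each mouse its own moat. Search twice daily from infestation through day 4, continuing while live larvae feed.
2. Count replete and flat larvae separately, confirming that every control yields replete ones.
3. Calculate the percentage reduction in mean replete larvae per host.
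4. Repeat with molted nymphs after about eight weeks.
5. Report each host's yield, since one poorly dosed mouse can account for all survivors.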